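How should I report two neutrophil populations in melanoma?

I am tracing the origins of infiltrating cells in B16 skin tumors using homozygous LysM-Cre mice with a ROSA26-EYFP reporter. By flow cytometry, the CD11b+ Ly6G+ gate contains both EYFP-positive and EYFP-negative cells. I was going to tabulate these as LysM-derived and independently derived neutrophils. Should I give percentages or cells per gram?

Either table would mistake missing fluorescence for separate ancestry. Tumor labeling can fall well below healthy blood levels despite two Cre copies. In mammary tumors, rough expectations are 20% for neutrophils and half for monocytes, macrophages and CD11b+ dendritic cells, with lung neutrophils higher and alveolar macrophages almost fully labeled. Reports conflict, and melanoma needs its own measurements. Score surface-defined populations in tumor, blood and lung against Cre-negative tumor-bearing controls. Then sort both neutrophil fractions and test genomic recombination to distinguish unrecombined cells from dim ones. Report your percentages as labeling efficiency.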